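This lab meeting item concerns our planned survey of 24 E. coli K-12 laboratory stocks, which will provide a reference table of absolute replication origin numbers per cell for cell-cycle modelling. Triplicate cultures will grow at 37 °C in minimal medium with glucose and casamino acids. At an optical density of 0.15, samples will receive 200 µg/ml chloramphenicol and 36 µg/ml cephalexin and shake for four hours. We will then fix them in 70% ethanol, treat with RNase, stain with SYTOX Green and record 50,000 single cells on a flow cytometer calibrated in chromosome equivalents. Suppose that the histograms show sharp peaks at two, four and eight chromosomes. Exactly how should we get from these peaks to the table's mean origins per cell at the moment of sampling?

What does a peak represent? If initiation and division stop at sampling while existing forks finish, each origin becomes one chromosome. The mean is then the average chromosome number, weighted by cell counts.

Could forks have stalled, or staining distorted the scale? Sharp peaks at calibrated whole numbers argue against both, and RNase removes the RNA signal. Could the eights be doublets? Proper single-cell gating should exclude most.

Does cephalexin alter the count? Cells finishing septation may still separate, slightly lowering the mean. Lysis over four hours should be limited because chloramphenicol stops growth.

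Does chloramphenicol stop initiation at once? Not necessarily. It blocks translation, but leaves existing DnaA and the transcription that assists origin opening available. Cells close to initiation may therefore fire after sampling, to an extent that could differ among stocks. Rifampicin blocks that transcription as well, though findings on whether it stops initiation any sooner vary from lab to lab.

Wouldn't I see such escape in the histogram? Not reliably. Sister origins fire together, so a four-origin cell would move cleanly into the eight peak. Each 10% of cells doing so would add 0.10 × (8 − 4) = 0.4 origins to the mean. Three peaks in one culture fit that possibility, although they also fit initiation occurring around division. Sharpness shows that replication finished, without showing when it began.

So what goes in the table? I would take each peak's area as a fraction of the cells counted, calculate 2f₂ + 4f₄ + 8f₈ per culture, and average the triplicates. That is confidently the mean chromosome number after run-out, but I suspect it overestimates origins at sampling, by an amount these peaks cannot reveal. Before calling it absolute, I would run a split sample of each stock with rifampicin and cephalexin, keeping the values where they agree and using rifampicin run-outs where they are complete and give lower means.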